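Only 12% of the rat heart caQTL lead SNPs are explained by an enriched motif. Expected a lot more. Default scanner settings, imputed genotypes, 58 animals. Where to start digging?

Start with the lead SNPs, because many won't be causal. With 58 rats, long haplotypes and imputed genotypes, the lead is often an arbitrary pick among near-perfect proxies. Also, 12% isn't alarming, since even causal variants often fall outside recognizable motifs.

The quickest check is to recalculate the fraction for strong QTLs whose lead lies inside its own peak. A big jump points to variant selection, while little change points to scanning or the motif list.

- Expand each lead to variants with r² above 0.8 in your animals, keeping those in the peak. Include indels and require imputation quality above about 0.8.
- Scan both alleles on both strands, with about 30 bp of flank, and confirm that reference alleles match your assembly. A cutoff of 1e-4, FIMO's default, misses weaker sites, so try 1e-3 with a substantial allelic score difference.
- Your enriched list may be short through low power. Use the full JASPAR vertebrate collection, and check MEF2, GATA, NKX2-5, TBX and TEAD regardless of significance.
- Pooling all heart peaks can dilute motifs that matter in only one cell type. Using an existing rat heart single-cell ATAC atlas, also test within each cell type's peaks, restricting both caQTLs and controls to them. Correct across all motifs and cell types.

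Run matched non-QTL peak variants through every change, since looser criteria also raise chance matches. For activators, the better motif should usually sit on the more open allele.

If the fraction stays low, try ChromBPNet trained on your pooled reads, which can capture weak sites and flanking effects.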